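A flat inhibition curve might persuade you that lomitapide does nothing to a fat-making enzyme. In fact, the drug works when added promptly, but loses its effect after an hour with the crude membranes that supply the enzyme. Other enzymes in them may be destroying it.

Low activity in endothelial lipase kept warm with heparin can similarly pass for inhibition. The enzyme is actually decaying as it stands, and heparin accelerates this by an unknown route. Each misreading assumes that an ingredient lasts through the incubation.

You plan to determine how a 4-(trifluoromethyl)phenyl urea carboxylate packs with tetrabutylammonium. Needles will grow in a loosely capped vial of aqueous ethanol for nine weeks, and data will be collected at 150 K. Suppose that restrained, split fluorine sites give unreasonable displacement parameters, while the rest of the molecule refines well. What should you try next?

Slow growth is an incubation too, and the longer an unprotected ingredient waits, the less of it may remain. Here the salt takes the place of the drug or lipase, and wet ethanol that of the assay mixture. Blaming motion could mean assigning the starting structure to a product.

Aryl CF₃ can give way to carboxylic acid in these conditions, though the evidence is limited to one salt. You cannot repeat a nine-week incubation as easily as an assay, so start with the vial that you have.

1. Save the mother liquor and wash some crystals. Compare both with the original solid by accurate mass, seeking a decrease of 23.998 Da.
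2. Remove the fluorines from the model. Two difference peaks about 123° apart around a planar carbon indicate carboxyl.
3. If fluorine is supported, resume modelling disorder.
4. If carboxyl is confirmed, refine two oxygens freely, locate the proton, recount the cations and report the new formula.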